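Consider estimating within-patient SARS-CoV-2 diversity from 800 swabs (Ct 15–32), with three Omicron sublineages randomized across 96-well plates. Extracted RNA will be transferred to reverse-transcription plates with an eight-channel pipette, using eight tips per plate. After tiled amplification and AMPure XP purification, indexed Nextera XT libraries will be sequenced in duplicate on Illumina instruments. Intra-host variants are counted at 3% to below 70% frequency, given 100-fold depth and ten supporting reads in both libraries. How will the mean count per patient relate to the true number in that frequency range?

Eight tips per plate means that each tip serves all twelve wells in its row, carrying residual RNA from one extract into the next. Carryover of roughly 0.1 to 1% would stay below the calling threshold between equally concentrated samples, but Ct 15 to 32 spans about 100,000-fold. Even at 0.1%, a preceding sample only five cycles stronger contributes about 3% of the recipient's genomes. With evenly spread Ct values, roughly a quarter of successive pairs would have at least that imbalance.

Randomization makes about two-thirds of neighbours different sublineages, assuming similar group sizes. Their consensus differences, from several to dozens of sites, then appear as intra-host variants. If roughly a tenth of samples gained twenty calls, the mean would rise by two, comparable to the few true variants expected in an acute infection. Extreme carryover could replace the consensus altogether.

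Duplicate libraries offer no protection, because both inherit RNA contaminated before amplification and indexing. If they also share one amplification, early copying errors in weak samples will pass in both, adding further calls. Losing true variants through scarce template or low depth works in the opposite direction, but there are probably too few to offset these gains.

The mean count will therefore most likely overestimate the true number substantially, possibly several-fold. Fresh filter tips are needed for every sample, with interspersed blanks and duplicates begun from separate reverse transcriptions. Any plates already processed should be checked for minor alleles matching the preceding well's consensus, and affected samples re-extracted from the swabs, since reused tips also contaminate the source RNA.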